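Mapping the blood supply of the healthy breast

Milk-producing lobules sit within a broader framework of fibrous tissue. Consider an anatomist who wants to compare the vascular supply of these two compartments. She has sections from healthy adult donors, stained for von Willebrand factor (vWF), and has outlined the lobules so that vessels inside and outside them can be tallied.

Her stain may favor the larger vessels between lobules. Within lobules, most capillaries can be CD36-positive yet unlabeled by vWF or CD31. Larger vessels, like those of carcinomas, usually carry CD31 without CD36, so neither marker suffices alone.

She should stain for CD36 and CD31 together, disregard adipocytes, and establish that CD36-only profiles are vascular using red cells, laminin, and continuity with known vessels. Density is the number bearing either marker, each counted once, divided by compartment area. Because reports conflict, anyone adopting this approach should first measure the CD36-only share locally.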